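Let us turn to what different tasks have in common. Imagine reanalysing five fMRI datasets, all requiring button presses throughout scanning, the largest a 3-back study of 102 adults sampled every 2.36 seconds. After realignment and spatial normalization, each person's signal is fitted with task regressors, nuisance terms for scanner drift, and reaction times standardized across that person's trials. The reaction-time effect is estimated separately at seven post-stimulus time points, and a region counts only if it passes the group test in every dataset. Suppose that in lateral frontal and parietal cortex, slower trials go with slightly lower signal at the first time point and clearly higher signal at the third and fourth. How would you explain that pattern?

Start with the timing. In your largest dataset, the first sample falls within about two seconds of the stimulus, before much of its haemodynamic response has developed. The third and fourth fall at roughly 5 to 9 seconds, around and just after the peak. The early dip therefore mostly reflects the state in which the trial began, while the later rise reflects work done during it.

If that reading proved wrong despite replication, the cause would have to be something all five datasets share. Practice or fatigue is a candidate, because reaction time and signal could both change over a session. However, your drift terms absorb gradual signal changes whatever their origin. Any remainder would also shift all seven estimates in much the same direction, rather than reverse sign within five seconds. A gradual change in evoked amplitude could survive, but it would have to dominate the usually much larger trial-to-trial variation in reaction time, in the same direction across different tasks. That seems unlikely.

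Another possibility that replication cannot exclude is overlap from preceding trials, since neighbouring reaction times are correlated. Fitting the time points jointly accounts for much of this. What remains could contribute to a small first-point effect, so I would interpret the dip more cautiously, but it is unlikely to create a clear rise at the expected haemodynamic delay.

I would explain the pattern as frontoparietal engagement that is initially weaker or later on slow trials, and then lasts longer. The dip fits a brief lapse of attention or preparation. The rise fits time on task, because BOLD sums activity over seconds, so longer processing gives a larger, slightly later response even at unchanged neural intensity. Extra effort to recover from a lapse may contribute, but you do not need it to explain these data, and this sampling cannot cleanly separate intensity from duration.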